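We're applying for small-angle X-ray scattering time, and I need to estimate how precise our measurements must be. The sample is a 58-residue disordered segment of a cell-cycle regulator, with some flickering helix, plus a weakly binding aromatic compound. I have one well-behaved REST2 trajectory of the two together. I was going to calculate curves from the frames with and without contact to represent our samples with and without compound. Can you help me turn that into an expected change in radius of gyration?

Before writing a number into the proposal, simulate the segment without compound, keeping the force field, box, temperature ladder and duration the same. Use that apo run for your compound-free curve. Noncontact frames can overestimate the free protein's radius of gyration (Rg) by around an ångström even when sampling looks converged, so you could spend your beamtime chasing a nonexistent contraction. This offset is not established for every system, so check your noncontact frames against apo.

Using unscaled replicas, estimate the change on binding as Rg(bound) − Rg(apo), with bound meaning a heavy-atom contact within about 6 Å. Add the blocking errors in quadrature. For the net change at the simulated concentration, compare all frames with apo.

If the difference is within error, do not promise a measurable contraction. Compare the joint distributions of Rg and Sα, a smooth count of helical six-residue windows, since compact helical conformations can be enriched without moving mean Rg. If that enrichment survives varying both state boundaries, propose a helix-sensitive measurement, such as NMR chemical shifts, to test the prediction.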